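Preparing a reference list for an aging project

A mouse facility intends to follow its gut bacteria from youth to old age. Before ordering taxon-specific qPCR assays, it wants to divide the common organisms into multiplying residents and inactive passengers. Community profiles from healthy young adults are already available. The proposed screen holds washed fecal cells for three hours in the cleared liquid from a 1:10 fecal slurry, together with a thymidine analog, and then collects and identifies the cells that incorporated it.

As designed, this screen would make nearly every organism look like a passenger. Mouse fecal bacteria incorporate essentially no detectable EdU, the usual clickable analog, in diluted supernatant alone. The cause is unconfirmed, although the liquid probably cannot support replication. More buffer is unlikely to help, and a longer sort only gathers more background.

The essential change is to combine the cleared liquid 1:1 with autoclaved, reduced brain heart infusion containing hemin. Dilute the washed cells tenfold into it, add EdU to 20 µM, and keep them anaerobic at 37°C for three hours before fixation and click staining. Labeling should resemble that in undiluted broth. This expectation comes from one laboratory, so verify it with a broth-only tube and a clicked tube lacking EdU.

Order assays for taxa enriched in the sorted fraction relative to the whole incubated sample, and describe them as capable of replicating in the supplemented medium. The screen cannot establish residency or inactivity in the animal. Some Bacteroides and Akkermansia isolates grow without labeling, so test a cultured representative before dropping any missing taxon.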